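When does a blank result mean only that you looked too soon? Mix a TANGO2-family protein with oxidised heme, and the absorbance peak that marks binding may need hours to grow, possibly because reduced heme is preferred. Repeating an early scan just repeats the miss, as with any signal that develops slowly.

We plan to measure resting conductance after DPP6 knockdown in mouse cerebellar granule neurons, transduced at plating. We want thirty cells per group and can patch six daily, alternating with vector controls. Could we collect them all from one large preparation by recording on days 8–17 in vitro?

This schedule also reads some samples before the response has developed, which dilutes the result.

| Binding assay | Neurons |
|---|---|
| Time since mixing | Days since plating |
| Growing peak | Growing conductance difference |
| Early scan | First recording days |

Pooling would understate the knockdown and could make the hairpin seem ineffective. Granule neurons are still changing electrically at days 8–10 and stabilise around two weeks, when the DPP6 effect is much greater, probably because of maturation. Daily controls remove drift but cannot add missing signal.

Record only on days 14–18, after confirming that controls fire repetitively and have stable resting potential and input resistance. That allows thirty cells per preparation, so sixty cells require at least two staggered preparations, each contributing to both groups.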